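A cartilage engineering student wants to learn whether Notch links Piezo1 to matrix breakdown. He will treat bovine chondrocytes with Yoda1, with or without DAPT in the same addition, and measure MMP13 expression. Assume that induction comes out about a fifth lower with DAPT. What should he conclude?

Question 1. Does that loss demonstrate a role for Notch?

No. In static human cardiac microvascular endothelial cultures, DAPT delivered with 0.5 µM Yoda1 diminishes the upstream calcium response. Sparse evidence puts the reduction at about 30%. If that also happens in chondrocytes, which isn't established, it might account for a small loss.

Question 2. What should he measure next?

He should record fura-2 signals in his chondrocytes at his own doses and timing, comparing areas under the baseline-subtracted 340/380 ratio for each inhibitor and vehicle, with and without Yoda1. He should also try the ADAM10 inhibitor GI254023X, which at 5 µM suppresses endothelial Notch1 cleavage with no detectable calcium effect, and confirm that it blocks cleavage in his cells.

Question 3. If DAPT does lower calcium, can he subtract that percentage?

He cannot, because expression and calcium need not scale together. He should credit the pathway only if a blocker that preserves calcium in his chondrocytes also reduces MMP13 induction. If only DAPT does, he should report an inconclusive result.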